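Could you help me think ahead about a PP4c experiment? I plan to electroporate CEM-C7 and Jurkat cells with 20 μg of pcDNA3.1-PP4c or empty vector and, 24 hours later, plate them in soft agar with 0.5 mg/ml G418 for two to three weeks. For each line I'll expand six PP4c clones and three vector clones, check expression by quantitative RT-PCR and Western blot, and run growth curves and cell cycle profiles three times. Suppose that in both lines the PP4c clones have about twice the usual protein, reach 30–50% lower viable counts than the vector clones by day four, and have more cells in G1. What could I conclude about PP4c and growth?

My first thought is what the preparation does besides delivering PP4c. Electroporation stresses cells, agar selects for those able to form colonies, and G418 impairs translation while demanding expression of a resistance enzyme. But the vector clones experience all of this, and the pulse and agar are weeks behind them by the assay. G418 would matter if PP4c clones were consistently less resistant, which seems unlikely among colonies that grew in it for weeks. Running both groups without the drug removes any remaining direct effect.

Could I just be seeing clonal differences? Integration sites and inherited growth rates vary, and one clone could easily be 30% slower. However, chance would have to favour slow, G1-rich clones among six PP4c isolates in each of two lines, which is implausible. Selection probably also discards the cells most inhibited by PP4c, making the effect look smaller.

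I also wonder whether the missing cells died. Assuming a roughly 24-hour doubling time, the deficit needs only a lengthening to about 28–32 hours, or an extra loss of roughly 10–15% of cells daily. Either is plausible. The larger G1 fraction favours slower cycling, although death could contribute.

I would conclude that roughly doubling PP4c reduces net growth in both leukaemic T-cell lines, probably at least partly by delaying passage through G1. Annexin V staining and EdU incorporation would separate death from slower division. Showing that endogenous PP4c normally restrains growth would take a knockdown, and attributing the effect to catalysis would take a phosphatase-dead control.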